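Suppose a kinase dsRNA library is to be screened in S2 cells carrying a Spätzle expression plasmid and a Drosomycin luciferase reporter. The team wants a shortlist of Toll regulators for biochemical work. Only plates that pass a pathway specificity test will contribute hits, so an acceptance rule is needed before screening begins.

A reporter falls when anything it depends on is silenced, whatever pathway that gene is named for. In at least one S2 stock, this readout depends on MyD88 and Relish, but not Imd. Requiring Relish wells to stay high would therefore reject good plates there, along with their kinase hits.

Because Relish's behaviour varies from lab to lab, pilot a confirmed knockdown in your cells. Then draw the shortlist from plates where, relative to GFP dsRNA, MyD88 dsRNA blocks induction and a working Imd dsRNA preserves it.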